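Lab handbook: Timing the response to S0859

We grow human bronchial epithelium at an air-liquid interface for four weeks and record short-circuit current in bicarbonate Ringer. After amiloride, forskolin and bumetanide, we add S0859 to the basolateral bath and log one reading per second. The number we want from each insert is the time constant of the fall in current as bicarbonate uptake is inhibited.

These traces arise from inhibition overlapping a brief S0859-evoked rise, probably through calcium-activated chloride channels.

1. Record S0859 in matched CFTR-blocked inserts, because the rise survives there and can be timed.
2. Fit your decay after that interval, since including it creates a false delay and distorts the time constant.
3. Alternatively, pretreat apically with CaCCinh-A01. Confirm that it removes the rise and spares forskolin-stimulated current, because it can inhibit CFTR.
4. Subtract the baseline-corrected blocked trace instead only if it returns to baseline. Some preparations show inhibition without CFTR, which subtraction would erase.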